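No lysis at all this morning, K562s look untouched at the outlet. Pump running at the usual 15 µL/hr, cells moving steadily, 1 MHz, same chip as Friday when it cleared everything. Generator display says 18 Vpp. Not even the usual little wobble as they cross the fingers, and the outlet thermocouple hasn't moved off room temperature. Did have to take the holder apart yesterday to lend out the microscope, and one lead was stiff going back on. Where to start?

Start with that stiff lead. No wobble and no warming suggest that the field isn't reaching the chip, and the generator will display 18 Vpp even into an open circuit.

Check that the output is enabled, then measure across the chip pads with a 10x scope probe. If there's nothing, work back towards the generator until the signal appears. With the output off and the leads unplugged, test their continuity while flexing them, and check for a short between them. Reseat or replace the stiff one.

If the leads pass, look for a contact missing its pad, or a scratched pad or cracked track. Move the contact onto intact metal or bridge the damage with silver epoxy. If the pads show full voltage, try a spare chip. Keep Friday's settings for the retest.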